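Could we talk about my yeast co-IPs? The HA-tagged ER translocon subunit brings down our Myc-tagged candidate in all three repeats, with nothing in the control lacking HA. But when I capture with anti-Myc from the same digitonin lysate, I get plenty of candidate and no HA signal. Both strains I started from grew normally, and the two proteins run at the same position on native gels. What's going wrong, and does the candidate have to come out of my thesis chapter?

Keep the candidate in. Genuine subunits can co-precipitate in only one direction, so a failed reciprocal doesn't count against it. Co-migration plus three clean repeats supports membership, provided the native bands are specific. Antibodies, including anti-HA, can give a large, complex-like band on their own. This doesn't happen in every system, so check both against untagged membranes on the same native gel.

You don't need the reverse IP to work, but my best bet is that anti-Myc mostly captures free candidate. There are three possibilities:

- The Myc tag may be buried in the complex, so the antibody only reaches unbound protein. Move the tag to the other end, if targeting and topology allow, or add a flexible linker of 10 to 15 residues.
- The bound fraction may be too small to detect. Translocons are abundant, so the candidate may occupy very few, while overexpressed candidate can fill the beads with free protein. Use native expression, enough beads to deplete it, and three to five times more eluate on the gel.
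- Antibody binding or washing may dislodge the partner. Try a one-hour capture and three quick, cold washes, keeping 0.1% digitonin throughout.

If you want to tell them apart, run both IPs from one lysate and blot matched inputs and unbound fractions, plus the eluates, for both tags. Then do an anti-HA IP on the anti-Myc flow-through. If the candidate still comes down undiminished despite excess anti-Myc beads, masking is likely. If it has gone, the complex was either captured below your detection limit or disrupted, and a scaled-up eluate should help separate those. Heat samples at 37 to 50 °C, since boiling can aggregate translocon subunits.

If that fails, crosslink membranes with 0.5 to 1 mM DSP for 30 minutes in an amine-free buffer and quench with Tris before solubilising. Alternatively, add anti-HA before the native gel and look for a shift in the Myc band, which is stronger evidence than co-migration alone.

For the thesis, also probe your HA eluate for an unrelated ER membrane protein, to exclude incompletely solubilised membrane. If that and the untagged lanes are clean, write that the candidate co-migrates and co-purifies with the translocon subunit, report the negative reciprocal, and avoid claiming direct binding. Call it a likely subunit, since a tightly bound client could behave the same way.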